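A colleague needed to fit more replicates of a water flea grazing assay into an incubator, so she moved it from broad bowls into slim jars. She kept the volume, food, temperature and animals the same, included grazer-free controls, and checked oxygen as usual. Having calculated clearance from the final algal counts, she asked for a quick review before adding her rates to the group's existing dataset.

These rates should not be pooled yet. Slim jars raise water depth relative to diameter, which slows cladoceran swimming and lowers clearance at the same volume. Her oxygen checks and controls cannot reveal this, because the grazing itself changes. She should divide water depth by internal diameter for the bowls and choose replacements with that ratio. If the jars must stay, she should run both shapes side by side, starting with about six grazed vessels and six controls each, and measure the difference before combining any data.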